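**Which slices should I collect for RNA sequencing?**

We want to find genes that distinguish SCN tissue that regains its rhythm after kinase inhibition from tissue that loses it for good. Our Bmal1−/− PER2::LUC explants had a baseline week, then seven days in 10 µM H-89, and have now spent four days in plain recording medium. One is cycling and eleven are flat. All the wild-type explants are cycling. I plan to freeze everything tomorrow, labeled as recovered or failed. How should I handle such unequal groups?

Rhythms in these mutant traces arise from coupling among cells that lack working clocks of their own. After days of H-89 or MDL-12,330A, that network usually stays quiet following the first medium change and starts again following a second. Many of your eleven are therefore probably capable of recovery. Freezing tomorrow would put the wrong labels on them, and no statistical treatment of group size would repair that. Neither H-89's reversibility nor your cycling wild types rules this out.

Settle the labels before collecting anything.

1. Let the current recording run for three to seven days in total, long enough to span several of each explant's longest baseline cycles.
2. Transfer every insert again, into a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Seal the dishes and return them to 36 °C.
3. Treat the wild types and any vehicle controls identically. If you can, run additional mutants that go into fresh H-89 at both transfers, to see whether handling is sufficient.
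4. Collect at least seven more days of data.
5. Remove drift and require recurring peaks, ignoring a solitary peak after the change. Judge intervals against the explant's own baseline, because healthy mutants cycle erratically at around 18 hours.
6. Record what fraction restarted after each transfer. Only slices still arrhythmic now are candidates for viability testing and a persistently suppressed group.

You may end up with almost no failures, in which case the sequencing question needs rethinking before you pay for libraries.

Nobody knows whether the second change removes residual inhibitor or supplies a needed stimulus. The observation is qualitative, rests on little evidence, and comes with no established best interval. Following your own slices through both transfers will show whether it holds for you.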